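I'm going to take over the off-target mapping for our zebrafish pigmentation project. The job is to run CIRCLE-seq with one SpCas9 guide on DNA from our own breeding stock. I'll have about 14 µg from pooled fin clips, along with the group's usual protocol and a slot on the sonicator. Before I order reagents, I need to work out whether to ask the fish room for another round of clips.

I should pilot enzymatic fragmentation with KAPA HyperPlus before asking for more fins. One reaction needs 250 ng of circles, for which the sonication protocol wants 25 µg, more than my whole supply. But that requirement can change a great deal with the fragmentation workflow. For mouse tail DNA, the kit brings it down to as little as about 3.5 µg. That advantage isn't established for fin clips, so I'll measure my own recovery.

I'll set aside 3.5 µg in EDTA-free buffer, plus a little for a time course to find the digestion that averages 300 bp. After end repair, A-tailing and stem-loop adapter ligation come lambda exonuclease and exonuclease I, then USER and T4 polynucleotide kinase. I'll circularize at 5 ng/µL, clear linear DNA with Plasmid-Safe DNase and quantify.

With 250 ng or more, I can go straight to cleavage. Below that, I'll examine fragment size and ligation, then divide 250 ng by the fraction recovered. A recovery of 4%, for instance, would mean 6.25 µg per reaction. I'll order the kit first and let that calculation decide the clipping.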